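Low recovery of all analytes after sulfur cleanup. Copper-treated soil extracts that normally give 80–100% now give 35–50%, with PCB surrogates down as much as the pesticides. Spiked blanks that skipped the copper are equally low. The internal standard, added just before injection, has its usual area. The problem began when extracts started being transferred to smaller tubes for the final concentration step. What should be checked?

The new transfer and final concentration step is the likely culprit. The untreated blanks clear the copper, and the normal internal standard area clears the injection. Check these in order:

1. Extract may be left behind, which best explains a uniform loss. Rinse the original vessel three times with 1 to 2 mL of solvent and transfer every rinse.
2. Small tubes splash or go dry easily. Use nitrogen that barely dimples the surface, keep the bath at 30 to 35 °C, rinse the walls and stop at 0.5 to 1 mL.
3. If you quantify externally or add internal standard to an aliquot, verify the final volume.

To separate these, concentrate spiked solvent with and without the transfer, and analyze a rinse of the emptied vessel. Meanwhile, return to the original tubes.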